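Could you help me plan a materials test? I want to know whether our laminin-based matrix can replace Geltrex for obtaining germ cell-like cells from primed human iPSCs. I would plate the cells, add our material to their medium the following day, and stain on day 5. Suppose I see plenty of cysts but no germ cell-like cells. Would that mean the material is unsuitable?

No, because Geltrex itself gives that picture when added the next day. Added at 4% two hours after seeding, with ROCK inhibitor retained, it gives germ cell-like cells by day 3. That contrast is known for Geltrex, so treat it as a risk to check with your material.

From one suspension, overlay each matrix at either 2 or 24 hours. Keep 10 µM Y-27632 until hour 24, then renew the overlays daily without it. On days 3 and 5, measure the percentage of cells co-expressing TFAP2C, NANOG and SOX17. Judge your material against the early Geltrex wells before discarding it.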